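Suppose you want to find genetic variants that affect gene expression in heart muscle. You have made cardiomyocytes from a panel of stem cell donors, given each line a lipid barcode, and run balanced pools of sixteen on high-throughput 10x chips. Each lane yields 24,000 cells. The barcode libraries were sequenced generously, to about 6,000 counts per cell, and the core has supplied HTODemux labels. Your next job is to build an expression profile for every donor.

No amount of sequencing can put a second cell into a droplet. Yet as tag counts go from hundreds to thousands, HTODemux and GMM-Demux can report more and more doublets. Negatives may shrink, which looks like progress, while good singlets disappear from your donor profiles and take statistical power with them. So we examine those labels before mapping any variants.

First, look at depth. Most callers do well from around 100 counts per cell. Sparse or noisy libraries may reward further reads, but at 6,000 you are hardly short.

Second, and this matters most, make fresh calls with CellBouncer's demux_tags or with deMULTIplex2. Both are steadier across depths.

Third, work out what the loading allows. These chips give roughly 0.4% doublets per thousand recovered cells, half the standard chip's rate, so you have 9.6%. Multiply by one minus the sum of squared sample shares, because pairs from one donor are invisible to tags. Fifteen sixteenths of 9.6% is 9%. Write that down before opening the core's report.

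Fourth, thin the tag reads to 0.1%, 1%, 5%, 20% and 50%, with three random draws apiece. Give identical barcodes to HTODemux and your new caller at each level and at full depth. A curve that keeps climbing beyond 9% signals overcalling. You need your own curve because the evidence is thin, there is no universal optimum, and antibody tags may differ. Draw it again whenever you resequence.

Fifth, use your donors' genetics. Score precision and recall against the agreement of several genotype demultiplexers, and ask whether the disputed doublets contain just one person's alleles.

Sixth, look for the opposite errors after switching. Too few doublets means mixed droplets are entering your profiles, and hashSolo or hashedDrops with a reduced confidence threshold can sometimes pass half of them. Too many unassigned cells means lost singlets, a weakness of default hashedDrops. If you are obliged to keep HTODemux, thin the counts or tighten its threshold and validate again. Then you can aggregate by donor.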